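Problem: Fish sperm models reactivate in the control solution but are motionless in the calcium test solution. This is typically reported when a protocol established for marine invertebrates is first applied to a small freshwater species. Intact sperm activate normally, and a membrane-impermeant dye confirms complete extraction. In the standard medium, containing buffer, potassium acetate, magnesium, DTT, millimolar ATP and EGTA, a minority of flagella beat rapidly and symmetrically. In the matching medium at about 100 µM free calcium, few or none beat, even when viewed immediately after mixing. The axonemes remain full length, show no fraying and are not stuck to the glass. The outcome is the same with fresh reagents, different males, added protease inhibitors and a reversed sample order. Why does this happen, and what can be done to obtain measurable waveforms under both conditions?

The likeliest cause is too much ATP for the high calcium condition, and I'd first lower it to about 50 µM in both media, adding 50 µM ADP to reduce variation in beat frequency. In zebrafish models, raising ATP speeds the beat but reactivates fewer sperm, especially in high calcium, where even 150 to 200 µM ATP can abolish beating. Your fast-beating minority in the control fits this. Many other species tolerate millimolar ATP, so find the limit for your fish and buffer.

These are the possibilities, in order:

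1. ATP and calcium together are arresting the beat. Hooked or cane-shaped flagella support calcium arrest. Try 10, 20, 50, 100, 150 and 200 µM ATP in both media, holding ADP, free magnesium and each calcium level constant. Choose the level giving the most steadily beating cells in calcium, accepting a slower beat.

2. Adding calcium has acidified the medium. Binding to EGTA releases protons, and fresh reagents would reproduce the fault. Measure the complete solution's pH, match it to the control and use at least 20 mM buffer. Recalculate free calcium with ATP and magnesium included.

3. Reactivation is marginal, so calcium stops already weak models. If only a minority beat in the control even at low ATP, try halving the detergent concentration or extraction time, working on ice. Test about 10 µM cAMP too, which some fish sperm need.

To separate these quickly, check the pH, then split a stopped sample. Give one half enough pH-adjusted EGTA to bring free calcium below 0.1 µM, and dilute the other to about 50 µM ATP (twentyfold from 1 mM) in the same calcium medium without ATP. Restarting with EGTA shows reversible calcium inhibition, and restarting on dilution gives you a working condition. If neither restarts, and fresh models also fail at low ATP, suspect damage and work on the extraction.

Record both conditions at the same ATP and ADP concentrations and temperature, because ATP itself changes the waveform. Keep the sperm dilute and film promptly, since low ATP is easily depleted. Creatine phosphate and creatine kinase also prevent depletion, but will consume the added ADP. Report the percentage beating alongside asymmetry.

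If nothing beats at 100 µM calcium at any ATP level, use the highest calcium concentration that gives steady beating, and report the arrest and the curvature of the stopped flagella as results.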